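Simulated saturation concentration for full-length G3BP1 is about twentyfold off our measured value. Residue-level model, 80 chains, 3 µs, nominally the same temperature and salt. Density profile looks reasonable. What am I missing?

Possibly nothing. Twentyfold is only about 3 kT in transfer free energy per chain, a plausible model error for a protein this large.

First check that you simulated dimers, since G3BP1 dimerizes through its NTF2-like domain. If not, restrain that interface. Next check the folded domains, which need restraints and are often too sticky with disordered-protein parameters. CALVADOS 3 is a sensible alternative.

Then count dilute-phase chains and exchange events, because a smooth profile can hide poor sampling. Discard equilibration and compare time blocks, extending the run if they disagree severalfold. Also match the experiment: RNA, crowder, tags, pH and phosphorylation can all shift the threshold. An A260/A280 well above 0.6 suggests nucleic acid contamination.

If the gap survives, report it and test trends across salt or mutants instead.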